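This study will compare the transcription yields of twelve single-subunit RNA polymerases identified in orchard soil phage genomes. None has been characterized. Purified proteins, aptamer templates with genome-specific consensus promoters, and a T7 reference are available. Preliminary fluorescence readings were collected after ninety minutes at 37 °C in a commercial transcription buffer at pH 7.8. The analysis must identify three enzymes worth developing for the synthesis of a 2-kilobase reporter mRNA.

The customary analysis ranks candidates in T7 buffer, which confuses low capacity with unsuitable pH. An enzyme peaking near 6.5 can be undervalued roughly two- to sixfold, and a series at 6, 7 and 8 can straddle its peak. No candidate will therefore be ranked or excluded until it has been assayed at 6.5.

All enzymes, including T7, will be run at 6.0 and 6.5 in 40 mM MES and at 7.5 and 8.0 in HEPES. We will verify pH in complete, warmed mixtures and compare both buffers at one shared pH. Weak but active candidates will receive a half-unit titration from 6 to 9, widened if the maximum falls at either end. Because support for acidic optima is limited, each preference will be established individually.

Fluorescence will be measured after dilution into the same neutral dye buffer. The screening score will be the candidate's maximum blank-corrected signal divided by T7's maximum. Final selection will use purified 2-kilobase RNA mass multiplied by the intact fraction from denaturing electrophoresis, since short reporters can conceal poor long transcripts.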